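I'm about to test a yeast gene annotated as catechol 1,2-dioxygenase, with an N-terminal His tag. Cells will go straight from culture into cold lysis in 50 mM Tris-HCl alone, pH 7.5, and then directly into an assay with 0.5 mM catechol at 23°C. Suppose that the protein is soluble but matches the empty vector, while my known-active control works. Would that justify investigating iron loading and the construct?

Best answer: A protein that is present but idle raises the possibility that preparation has disabled it. Protective routines can strip away function and leave the protein behind, making a good gene look bad. With yeast catechol dioxygenase, freezing or a day's refrigeration of lysate can cost activity, and Roche cOmplete EDTA-free inhibitor can nearly erase it, for reasons unknown. Such negatives need repeating in fresh extract without cocktail.

Those explanations require storage or an additive, though, and your cells go through plain Tris directly to the cuvette. You would already have the right conditions for taking a negative seriously.

So yes, proceed with ordinary troubleshooting. Report no activity detected for this construct, then examine iron loading, move the tag and try other substrates before revising the annotation.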